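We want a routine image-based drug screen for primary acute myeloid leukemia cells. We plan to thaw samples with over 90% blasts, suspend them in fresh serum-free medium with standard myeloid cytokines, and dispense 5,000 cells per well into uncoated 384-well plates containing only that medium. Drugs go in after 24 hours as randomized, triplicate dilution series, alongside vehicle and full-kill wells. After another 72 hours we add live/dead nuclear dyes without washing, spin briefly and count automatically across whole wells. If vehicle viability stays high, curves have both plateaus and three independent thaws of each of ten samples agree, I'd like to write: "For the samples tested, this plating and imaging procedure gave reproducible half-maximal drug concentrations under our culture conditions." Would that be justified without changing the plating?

The sentence claims reproducibility for these samples under these conditions. If that is true, I should see healthy vehicle wells, complete curves and matching midpoints across thaws. Could the plating give me all that while the midpoints were really unreliable?

The cells won't attach firmly to uncoated plastic, so they may drift or gather at the walls. That would matter if I washed or sampled a few fields, but nothing is removed, the spin brings cells down, and the whole well is counted. Crowding could still merge nuclei. However, 5,000 cells at roughly 100 square micrometers each cover about 5% of a 10 square millimeter floor, leaving room for several doublings. Local clumps remain possible, but erratic undercounting large enough to move the midpoints should also scatter the triplicates and thaws.

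Thawed blasts in serum-free medium might be dying anyway, and dead cells that disintegrate could flatter the viability percentage. Still, I will have absolute live counts, and the vehicle and full-kill wells will show whether there is a usable range between them. Some background loss would be part of the culture conditions. With over 90% blasts, normal cells are unlikely to drive a full curve.

Evaporation over four days could distort the outer wells. Randomization keeps position from tracking dose systematically, so I would expect noise or disagreement rather than convincing false curves. A midpoint could also look stable because the fit was constrained at an unobserved extreme, but requiring both plateaus removes that route.

The likeliest way to get agreement while being wrong is a bias that repeats every time. Hydrophobic drugs may adsorb to plastic, low protein binding may raise free concentrations, and the cytokines may alter sensitivity. Three thaws would not reveal any of these. Yet each would give a reproducible nominal concentration specific to this procedure, which is all the sentence asserts. It makes no claim about potency in patients or in other media, and independent thaws repeat the very handling that it does cover.

I can't find a failure that would pass these criteria and also make the sentence false. I'll keep the plating as planned and, if the results meet the criteria, use the sentence as written.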